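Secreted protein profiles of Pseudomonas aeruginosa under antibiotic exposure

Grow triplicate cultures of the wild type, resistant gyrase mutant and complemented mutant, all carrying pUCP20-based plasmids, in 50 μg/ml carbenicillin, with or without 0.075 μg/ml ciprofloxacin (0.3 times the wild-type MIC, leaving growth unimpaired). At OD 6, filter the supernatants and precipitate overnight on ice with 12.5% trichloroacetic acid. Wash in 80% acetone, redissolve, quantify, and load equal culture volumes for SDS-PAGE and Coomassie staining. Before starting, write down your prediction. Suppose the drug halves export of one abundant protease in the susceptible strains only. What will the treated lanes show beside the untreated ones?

One prominent band, the protease, will be about half as intense in the treated wild-type and complemented lanes as in their untreated neighbours. It will be unchanged in the resistant mutant, and the other major secreted bands should look much the same.

Because all cultures are harvested at the same density and loaded by volume, each lane represents the output of a similar number of cells. A twofold change in an abundant protein is visible with Coomassie and can be measured by densitometry across the triplicates.

Ciprofloxacin can induce pyocin-associated lysis in a minority of cells, so could spilled protein confuse the picture? Unimpaired growth at 0.3 times the MIC argues against extensive lysis. A little could add background or some extra bands, but that material is spread over many proteins, and losing a few percent of the cells cannot halve the protease. Loading by volume also means that extra protein does not dilute the protease's share of the sample. The selective weakening of that band will therefore remain clear in both susceptible strains.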